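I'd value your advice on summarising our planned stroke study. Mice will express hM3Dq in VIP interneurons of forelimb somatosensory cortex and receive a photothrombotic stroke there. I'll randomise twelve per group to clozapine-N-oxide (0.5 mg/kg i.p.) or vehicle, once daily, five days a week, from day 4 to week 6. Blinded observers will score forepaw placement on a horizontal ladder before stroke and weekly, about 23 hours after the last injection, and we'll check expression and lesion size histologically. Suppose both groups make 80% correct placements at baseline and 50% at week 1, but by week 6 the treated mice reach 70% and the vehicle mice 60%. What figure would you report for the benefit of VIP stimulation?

Besides activating hM3Dq, clozapine-N-oxide is partly converted to clozapine, which acts on native receptors and can alter movement. At 0.5 mg/kg, however, exposure is low, and little should remain 23 hours later, so an acute effect on ladder performance is unlikely. Repeated exposure could conceivably influence recovery, but it would have to produce a lasting gain approaching ten points to explain the result, which is improbable at this dose. Drug-treated mice lacking hM3Dq would test that directly.

The remaining steps are shared. Both groups experience viral expression, photothrombosis, solvent, injection stress and ladder practice, so these should largely cancel, provided the vehicle matches the drug solution. Treatment starts after most of the infarct has formed, and histology will check for unequal lesions.

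The figure to report is a benefit of 10 percentage points in correct placements at week 6, 70% versus 60%, with a confidence interval from the individual mice. Treated mice improve by 20 points from week 1, but vehicle mice gain 10 without stimulation. Equivalently, treated mice recover two-thirds of the 30-point deficit and controls recover one-third. Because testing follows washout, this is reasonably read as improved recovery that outlasts each dose.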